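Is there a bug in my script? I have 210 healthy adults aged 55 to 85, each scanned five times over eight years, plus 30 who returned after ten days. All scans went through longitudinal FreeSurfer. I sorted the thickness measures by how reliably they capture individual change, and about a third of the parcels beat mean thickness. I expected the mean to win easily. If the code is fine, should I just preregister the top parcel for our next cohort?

That position is no sign of a bug. A whole-cortex average smooths away people's region-specific thinning as well as region-specific noise, in similar proportions. It usually lands around the middle of the table or somewhat higher.

You can check by printing two columns. One is S, the variance of slopes in percent per year, adjusted for nonlinear age trends, sex and scanner. The other is E, half the variance of your ten-day percentage differences. Your long series and separate-day rescans suit both jobs. Rank depends only on S/E, and you will probably find that the mean has smaller values than most parcels in both columns.

I would hold off on the top parcel, though. Regional orderings agree poorly between datasets, so substitute S and E from several comparable cohorts and favour measures that stay high.

Then compute S/(S + E/T) for the new cohort, with T the summed squared deviations of visit times from their average. Moving a second scan from year two to year six raises T from 2 to 18, so settle the duration first.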